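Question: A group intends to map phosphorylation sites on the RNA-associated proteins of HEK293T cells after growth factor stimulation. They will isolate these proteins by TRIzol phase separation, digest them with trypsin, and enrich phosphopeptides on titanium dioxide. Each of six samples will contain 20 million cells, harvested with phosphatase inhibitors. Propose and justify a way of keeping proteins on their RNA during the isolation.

Model answer: The product of the first purification is merely the feedstock for a second, which keeps a small minority of it. In such a design, the first step must be judged by how much of the eventual analyte it delivers. Judging it by an accompanying substance can hide a severe shortage.

The analyte here is protein, and the accompanying substance is RNA. Conventional 254 nm UV can deliver plenty of RNA but little protein, probably because a handful of links moves a transcript while its other proteins are stripped off. After titanium dioxide, few phosphopeptides would remain, and the group would underestimate how widely these proteins are modified.

They should fix with 0.1% formaldehyde in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. This recovers much more protein than UV and still excludes abundant non-binders. After three separations, they should heat the precipitated interphase at 95 °C for 20 minutes, digest the RNA and separate again. A pilot with UV, uncrosslinked and no-RNase controls should show RNase-dependent hnRNP C without actin or histone H3, and should also check that phosphopeptides survive the workflow. Formaldehyde then serves for the mapping, with UV kept for establishing that a protein of interest binds RNA directly.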